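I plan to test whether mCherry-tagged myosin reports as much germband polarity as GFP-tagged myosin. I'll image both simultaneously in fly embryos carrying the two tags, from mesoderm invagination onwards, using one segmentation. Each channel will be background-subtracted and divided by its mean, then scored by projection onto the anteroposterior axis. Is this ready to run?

Unequal brightness is the obvious worry, but your normalisation handles that difference in scale.

You are also comparing a composite score, which misleads when a side ingredient differs between groups. Disease genes, for example, look unusually connected partly because they cluster in particular biological functions. In the germband, invagination can swing myosin-rich junctions towards the dorsoventral axis, raising projected polarity without recruitment. Laboratories report mixed results, so check for that when comparing differently deformed embryos.

It requires two different geometries, however, and you have only one. Both tags are read on the same junctions at the same instant, so any rotation applies equally to them. Run the plan as written, and compare the paired projected scores with embryos as replicates.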